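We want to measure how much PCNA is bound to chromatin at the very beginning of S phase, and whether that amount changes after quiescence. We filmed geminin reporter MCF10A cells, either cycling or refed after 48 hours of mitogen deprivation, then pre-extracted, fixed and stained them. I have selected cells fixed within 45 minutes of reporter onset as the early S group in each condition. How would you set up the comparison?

Change the selection before comparing intensities. Your window captures early S phase in cycling cells, where reporter onset and replication roughly coincide. In refed MCF10A cells, the first detectable synthesis comes about an hour after onset. Much of that group would not yet be detectably replicating, and lower PCNA could be mistaken for a loading defect.

Give each condition its own window, running from d to d + 45 minutes after onset, where d is its delay to detectable synthesis. For a provisional look, keep 0–45 minutes for cycling cells and use 60–105 minutes for refed cells, stating the assumption.

That hour has not been widely checked, so measure it in matching wells with the same onset detector. Film them, label with EdU for 10–15 minutes, and fix straight away. Sort cells into 20–30 minute bins of time since onset, aiming for over 50 per bin. Set d where median EdU moves above the reporter-low G1 level and stays there.

Then reselect your cells and compare PCNA across biological replicates. Individual delays vary, so expect some mixing at the window edges.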